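Dear student,

The crossover method is meant to time the rearrangement of a protein droplet's network, using the frequency at which elastic and viscous responses are equal. It presumes one relaxation process, so a substantial faster one makes the answer much too short.

Models of learning to reach have a related weakness. They hold noise constant, although planning noise probably grows during learning, and so they assign too much variability to executing the movement. In each case, the estimate pays for an imposed simplification.

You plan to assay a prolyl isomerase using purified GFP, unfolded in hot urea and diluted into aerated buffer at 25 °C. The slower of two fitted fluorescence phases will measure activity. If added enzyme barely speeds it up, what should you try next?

You are also prescribing a model's structure, so anything omitted will leak into your estimate. Your slow phase, like the crossover, may follow the wrong process, and like execution noise it collects the leftovers. Even without deliberate reduction, GFP typically recovers 10–20% of its signal near 0.02 min⁻¹, probably through chromophore maturation. An isomerase shouldn't hasten that oxidation, so good enzyme could look feeble.

Denature some of the same GFP variant with 5 mM dithionite, dilute into buffer without it, and measure reoxidation. Record everything for three hours or more, and refit your assays with three free rates. If the slowest matches reoxidation, exclude it from the folding fractions, and look for catalysis in the phase that runs near 0.15 min⁻¹ without enzyme.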